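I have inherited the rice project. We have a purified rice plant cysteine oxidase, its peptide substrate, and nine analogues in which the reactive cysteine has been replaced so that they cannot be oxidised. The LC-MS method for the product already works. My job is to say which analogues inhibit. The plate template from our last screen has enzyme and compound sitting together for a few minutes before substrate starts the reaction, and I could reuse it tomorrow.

Before I copy that template, I should think about what the enzyme meets first. These analogues look like substrate but cannot turn over. Arabidopsis PCO4 can run several times faster after waiting with such peptides, enough for an inhibitor to pass as an activator. Binding probably leaves it in a more active conformation that persists once substrate takes over. My vehicle wells would never see an analogue, so they could not cancel that effect.

The evidence covers only that enzyme and mimics of one substrate. I will therefore try both orders on three analogues before committing the rest.

I need two double-strength mixes at pH 8. One holds 0.2 µM enzyme, 40 µM Fe(II) and 2 mM ascorbate. The other holds 40 µM substrate and 10 mM TCEP. The decisive choice is to put the analogue, at 400 µM, in the substrate mix, so that both peptides reach the enzyme together. In separate wells it goes in the enzyme mix instead. Each layout gets its own vehicle and unrelated-peptide controls, and I will also assay freshly diluted enzyme.

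After six minutes apart at 25 °C, I will combine equal volumes and quench into formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Faster wells will curve earlier, so each condition needs its own linear window.

Then I calculate R, the analogue rate divided by the vehicle rate for that layout. A hit has R below one by more than control scatter when added with substrate, and I will confirm it by dose-response in that order. R near one could still conceal binding.

If waiting raises R, I will suspect priming, provided the rise exceeds that with unrelated peptide. The fresh enzyme rate will show whether the analogue merely prevented decay. If waiting lowers R, I will suspect slow inhibition. Only if the orders agree will I reuse the old template.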